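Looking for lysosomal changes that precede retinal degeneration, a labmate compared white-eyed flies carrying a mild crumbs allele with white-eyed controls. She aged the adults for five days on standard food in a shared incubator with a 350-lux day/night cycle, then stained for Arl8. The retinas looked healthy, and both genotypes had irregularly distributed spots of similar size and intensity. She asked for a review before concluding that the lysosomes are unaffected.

The experiment needs repeating with much brighter days. This defect requires light and dietary vitamin A, probably because rhodopsin turnover strains degradation, so gentle lighting risks concealing it. Her controls also lack their normal alignment, which is dependable only with bright days.

1. Provide 2,100–2,500 lux at the vials for 12 hours, then 12 hours of darkness, at 25°C on carotenoid-containing food. Continuous light makes controls cluster and removes the contrast.
2. Expose adults for five days. Ten also works and leaves this mutant's retina intact.
3. Dissect about six hours into the light period, handling both genotypes in parallel.
4. Inspect controls for Arl8 rows near the rhabdomere bases. If rows are missing and clusters are rare, suspect too little light. If large clusters abound, look for excess exposure or light at night. Adjust the lamps before proceeding.
5. Verify intact mutant rhabdomeres with phalloidin.
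6. Outline longitudinal ommatidia in a channel other than Arl8, using slices at least 1 µm apart. Set the spot threshold at the region's mean intensity plus five standard deviations.
7. Average size and intensity per stack and divide by that experiment's control mean. Do not count stacks from one retina as independent. Expect larger, brighter mutant spots, with similar number and aspect ratio.
8. Confirm that the increase disappears in siblings kept dark or reared without carotenoids.

These settings derive from a single allele and laboratory, and failure at low intensity is an inference, which makes the control check essential. Pigmented eyes and different lamps need calibration. For other mutants, she should pilot brightness and duration while watching the rhabdomeres. Some degenerate within ten days at 1,200–2,000 lux despite dark nights, and some display other endolysosomal defects in room light. Even a clear change in morphology would not prove that degradation is impaired or that it causes the later degeneration.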